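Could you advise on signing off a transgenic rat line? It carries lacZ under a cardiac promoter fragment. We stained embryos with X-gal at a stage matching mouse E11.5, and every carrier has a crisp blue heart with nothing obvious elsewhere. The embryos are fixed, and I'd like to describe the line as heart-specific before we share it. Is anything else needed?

Most people would take better photographs, but those can still miss liver staining, probably because the liver is blood-coloured and lies right under the heart. That concern comes from mice, so check it directly in your rats. Cut 5 µm sections through both organs in several carriers, even immaculate ones. Insist on ethanol-to-paraffin embedding without xylene, which can wash out the blue. Confirm that cardiac stain survived, then seek blue liver cells, including erythroblasts, on at least two uncounterstained sections, against a nontransgenic littermate. Hold off on "heart-specific" until then.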